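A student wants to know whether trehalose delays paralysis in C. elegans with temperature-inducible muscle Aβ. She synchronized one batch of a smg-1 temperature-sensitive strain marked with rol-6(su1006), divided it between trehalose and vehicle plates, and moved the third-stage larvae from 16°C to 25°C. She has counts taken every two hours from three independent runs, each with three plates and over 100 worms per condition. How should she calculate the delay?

Start with what sets T50, the time at which half a population is paralyzed. As a bookkeeping model, write:

T50 = run baseline + strain contribution + treatment effect + error.

The strain contribution includes the construct, its integration site and its marker. It matters when a Roller strain is compared with an intestinal GFP strain, because Rollers tend to paralyze later with the same Aβ construct and can appear protected.

Here, one batch of one strain supplied both sets of plates. The strain contribution is therefore identical on both sides, as is the baseline within each run. Subtraction leaves:

T50(trehalose) − T50(vehicle) = treatment effect + error.

The ordinary comparison is right, and she needs no additional reference strain or adjustment for rolling. She should plot the fraction not paralyzed against hours since warming, read where each curve crosses 0.5, and take the difference for each run. She can then report the mean of the three differences with its uncertainty. A consistently positive difference supports a delay caused by trehalose treatment.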